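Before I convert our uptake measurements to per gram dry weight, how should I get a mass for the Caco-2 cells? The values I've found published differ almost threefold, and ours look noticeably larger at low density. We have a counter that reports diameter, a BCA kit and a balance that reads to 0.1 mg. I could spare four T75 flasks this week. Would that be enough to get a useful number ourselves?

Yes, four should be enough. At roughly 5 to 10 million cells per flask, expect a few milligrams dry from each, so pool them for weighing and use protein as a cross-check.

1. Harvest at the density and differentiation state used for your uptake measurements. Record each flask's count and diameter.
2. Save a counted, PBS-washed aliquot from each for BCA.
3. Pool the rest, wash twice in PBS and recount. Pellet in a pre-dried, weighed tube and remove all the liquid you can, since 50 µL of PBS leaves about 0.5 mg of salt.
4. Dry at 60 to 70 °C to constant weight alongside an empty control tube, cooling in a desiccator before weighing. Aim for at least 5 mg, ideally 10.
5. Divide by the recount. Protein should be roughly 50 to 70% of the result, and much less suggests residual salt.

If your uptake experiments used sparse cultures, the pellet may be too small. In that case, weigh three denser flasks, keep the fourth at assay density, and scale by protein per cell. Diameter cubed gives a second check, provided you exclude clumps, which also distort Caco-2 counts. If weighing fails, protein per cell divided by 0.6 is a usable estimate.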